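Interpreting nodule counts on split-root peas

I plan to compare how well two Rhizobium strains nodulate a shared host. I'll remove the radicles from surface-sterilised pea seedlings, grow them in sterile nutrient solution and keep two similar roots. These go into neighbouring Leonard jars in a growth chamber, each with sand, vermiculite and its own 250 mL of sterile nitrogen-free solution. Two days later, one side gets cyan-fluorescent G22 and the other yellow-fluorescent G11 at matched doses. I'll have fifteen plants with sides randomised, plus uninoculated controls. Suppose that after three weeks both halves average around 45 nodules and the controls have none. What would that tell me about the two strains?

It would tell you that G22 and G11 have about the same ability to form nodules on this pea host under these conditions, at roughly 45 per root half in three weeks.

The comparison is well matched. Each plant supplies the same genotype and shoot to both strains, the roots and doses are similar, and randomising sides removes any consistent position effect. Because you inoculate both halves together, neither strain gets a head start in triggering the plant's systemic suppression of further nodulation. Report the mean within-plant difference and its confidence interval across the fifteen plants to show how close the match is.

Could bacteria crossing between jars have evened out the counts? A poor nodulator's side would have to be substantially taken over by the other strain. Each jar has its own substrate and reservoir, so no liquid is shared, and a stray splash would deliver few cells compared with the inoculum already there. The nodule-free controls also argue against bacteria spreading readily around the chamber, and any substantial crossover would be visible as nodules of the wrong colour. It is not a realistic explanation for the result.

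Your conclusion concerns nodule formation on separate roots, as nitrogen fixation and competition for the same root are different traits. On the trait you set out to compare, the two strains perform similarly.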